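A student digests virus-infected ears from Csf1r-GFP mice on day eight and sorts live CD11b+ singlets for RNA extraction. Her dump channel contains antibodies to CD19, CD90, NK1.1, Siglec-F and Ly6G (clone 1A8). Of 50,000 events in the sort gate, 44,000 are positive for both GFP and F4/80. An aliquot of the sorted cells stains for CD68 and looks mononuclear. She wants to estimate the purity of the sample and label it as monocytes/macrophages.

Start with what contributes to the positive count. Let M be the number of monocytes/macrophages carrying the markers, G the number of Ly6G+ cells carrying them, and N all cells in the gate. Neglecting minor contributors, the measured fraction is

P = (M + G)/N.

The desired fraction is M/N, so P overstates it by G/N.

In inflamed mouse skin, G can be large, particularly after the first week. Ly6G+ cells that are unlikely to come from monocytes can express the Csf1r reporter, F4/80 and CD68 and appear mononuclear. Requiring more of those features therefore does little to shrink G when a gate admits all CD11b+ cells.

Here, however, the dump channel contains 1A8. Ly6G+ cells were excluded before anything was counted or collected, so G is effectively zero and the expression reduces to the ordinary one:

P = M/N = 44,000/50,000 = 88%.

She can label the sample "predominantly monocytes/macrophages," report about 88% purity by these markers along with her gating, and proceed to the extraction.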